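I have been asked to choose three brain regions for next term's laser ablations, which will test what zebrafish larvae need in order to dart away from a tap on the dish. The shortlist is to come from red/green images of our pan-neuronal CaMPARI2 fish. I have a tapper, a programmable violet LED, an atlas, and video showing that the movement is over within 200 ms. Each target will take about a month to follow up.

My shortlist will only be as good as the map, and the map depends heavily on when the LED fires. My instinct is to catch the end of the swim. However, CaMPARI2 converts best well after a brief burst, probably because calcium buildup and the protein's change of state take time. At a 250-ms onset, I could lose a third to a half of the enrichment in the best regions, and scatter between fish could reshuffle my ranking. I might then ablate the wrong places.

Here is my plan.

1. I will settle the delay first, expecting 500-750 ms after the tap. That range rests on one behavior in one line, and other labs' experience is mixed. I will try 250, 500, 750 and 1,000 ms with about ten fish each, judging strength and consistency in regions I name beforehand.
2. My default will be a 250-ms pulse of 405-nm light starting at 750 ms. I will measure irradiance at the dish, aiming for about 1.1 W/cm².
3. Each fish will get about 100 taps with pulses, since a few long exposures make noisier maps. Spacing them 45 s apart will limit habituation, though some will remain.
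4. Controls will get the same taps and light, with each pulse ending as the tap begins. This matches slow changes in behavioral state, which light alone would miss. Because larvae see the flash, I must confirm that both groups escape equally often.
5. After atlas registration, I will take each region's red/green ratio, R, and compute log2(R / median control R) for every fish.

Before naming targets, I want to see known auditory and reticulospinal regions near the top. If they are faint and erratic, I will reconsider timing before raising the dose. I will also inspect green expression, because our line could miss Mauthner cells. Only then will I pick three strongly and consistently enriched regions.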